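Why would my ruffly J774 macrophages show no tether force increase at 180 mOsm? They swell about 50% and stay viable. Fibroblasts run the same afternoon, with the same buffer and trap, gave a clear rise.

Most likely the ruffles unfold and buffer the tension. Swelling by 50% needs only about 30% more surface area, which macrophages can easily supply, and your fibroblasts largely clear the buffer and trap. This buffering varies with cells and conditions, so confirm it in your J774s.

In order of likelihood, I'd check these:

1. The reservoir isn't exhausted. Image the ruffles while stepping through 180, 120 and 90 mOsm, checking dye exclusion. Force may stay flat even as volume nears double, but should rise once the surface smooths.
2. You're missing a transient. Hold one tether through the exchange and record for five minutes, which also removes variation between cells.
3. Cortex attachment weakens as bilayer tension rises, and tether force reflects both. Look for blebs and analyse their tethers separately.

If stronger swelling damages the cells, use up the spare membrane first by frustrated phagocytosis on IgG-coated glass, then retry 180 mOsm.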